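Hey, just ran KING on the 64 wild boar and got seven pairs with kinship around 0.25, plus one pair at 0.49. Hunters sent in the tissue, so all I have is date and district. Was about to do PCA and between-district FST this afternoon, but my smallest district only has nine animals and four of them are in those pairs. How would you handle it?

I'd remove one animal from each pair for the PCA, then calculate FST both with and without the relatives.

The 0.49 pair is almost certainly the same boar sampled twice, or a tube duplicated in the lab. Keep the copy with the better call rate, and check dates, districts and plate positions. If the districts disagree, leave both out of FST until you can trace the error.

The 0.25 pairs are parent and offspring or full siblings, which is unsurprising when hunters take several animals from one sounder. Matching dates and districts would support that. PLINK 2 with --king-cutoff 0.177 will prune them and handle animals that appear in several pairs. Run the PCA on LD-pruned SNPs from the remaining animals, since families can create their own axes, and project the relatives on afterwards.

Your smallest district should keep seven if those four form two separate pairs, or six if they're all one family. Either is workable with thousands of SNPs. If a pair spans districts, drop the member from the larger one. Use Hudson's FST, which copes well with unequal sample sizes, calculated as a ratio of averages with block jackknife intervals.

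Report the pruned estimates, with the version including relatives (but not the duplicate) as a sensitivity check. Expect that one to run slightly higher.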